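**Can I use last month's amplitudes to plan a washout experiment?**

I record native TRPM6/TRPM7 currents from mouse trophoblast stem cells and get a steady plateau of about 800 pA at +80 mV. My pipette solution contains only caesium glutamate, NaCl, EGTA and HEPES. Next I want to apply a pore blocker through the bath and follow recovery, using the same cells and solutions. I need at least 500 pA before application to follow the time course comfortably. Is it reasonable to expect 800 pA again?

**Best answer**

Yes, plan on about 800 pA, with the cell-to-cell spread you already see.

Forecasts for this current go wrong when someone measures it without nucleotide, then adds millimolar MgATP to the pipette and expects TRPM6 to protect it. That expectation comes from overexpressed heteromers. In your cell type the protection is only partial, with an IC50 near 3.2 mM, so 5 mM MgATP would be predicted to leave about 30%.

Your recipe has no MgATP, and you are keeping it that way. The cell's own nucleotide is largely dialysed out during whole-cell recording, just as it was last month. You therefore have no inhibition factor to apply and no reason to run an MgATP titration.

Let the current develop fully, which takes around 400 seconds, and record a stable baseline at +80 mV. Then apply the blocker, wash it off, and express recovery relative to each cell's baseline. Include the usual vehicle controls to track drift, and use your existing recordings to estimate how many cells will clear 500 pA.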